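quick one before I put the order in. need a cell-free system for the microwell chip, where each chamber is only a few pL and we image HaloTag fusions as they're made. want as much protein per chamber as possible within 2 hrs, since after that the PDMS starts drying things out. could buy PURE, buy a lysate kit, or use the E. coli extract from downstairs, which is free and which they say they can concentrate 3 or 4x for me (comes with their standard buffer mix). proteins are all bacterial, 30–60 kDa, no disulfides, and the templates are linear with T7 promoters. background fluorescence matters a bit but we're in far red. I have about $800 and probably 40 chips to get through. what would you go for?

I'd buy PURE, either PUREfrex 2.0 or PURExpress. It suits small bacterial proteins, takes linear T7 templates without protection, has low background, and makes much of its protein within two hours. At 5 µL per chip you need 200 µL plus spare for optimizing. Two 250 µL kits should be around your budget or below, but check prices and your loading volume.

I'd skip concentrating the free extract. With the standard buffer, 3 or 4x extract can make much less protein. Raising the NTPs two- to threefold may recover much of that, but is unlikely to beat unconcentrated extract. At normal strength it's a good fallback if your chips need much more volume, with a few µM GamS to protect the DNA from RecBCD. A lysate kit is worth buying only if it's made for linear templates and your proteins fold poorly in PURE.

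Start at 37 °C with about 5 nM purified template, including a good ribosome binding site and T7 terminator. Use a fluorogenic ligand such as JF646 or JF635 at about 1 µM, raising it if labeling saturates, since each ligand labels only one protein. Aliquot the kit on first thaw and load cold so you catch the start.

Passivate with BSA or a PEG coating, because the walls can strip components from picoliter volumes. Soaking the PDMS in water overnight and imaging in a humid chamber will also slow the drying.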